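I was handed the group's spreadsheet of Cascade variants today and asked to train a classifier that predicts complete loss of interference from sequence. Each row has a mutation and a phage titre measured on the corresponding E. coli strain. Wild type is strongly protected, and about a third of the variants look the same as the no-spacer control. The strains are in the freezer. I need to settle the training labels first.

I can't label that third as nulls yet. Plaque growth probably outruns a feeble defence, so my model could learn that weak means dead. I'll induce those strains, then make them competent and introduce empty, target and escape-mutant plasmids separately. My score will be log10(empty / target) transformation efficiency, minus the no-spacer score. A repeatable deficit for the target alone earns an "active" label. "Undetectable" requires an interval spanning zero and excluding, provisionally, threefold. Since little evidence backs this assay's extra sensitivity, I'll check it on a known weak variant.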